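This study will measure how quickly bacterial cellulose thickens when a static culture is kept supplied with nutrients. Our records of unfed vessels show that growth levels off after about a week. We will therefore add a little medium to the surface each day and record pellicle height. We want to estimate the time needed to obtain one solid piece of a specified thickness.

Height will count only for cohesive pellicles, because even 1 mm of daily feed can submerge a floating one, leaving successive unbonded sheets. Each vessel will therefore have stainless steel mesh fixed level at the starting liquid surface, so that the first pellicle grows into it. We will use openings near 1 mm, since cellulose fails to attach at about 0.2 mm, while 2 mm retains more material at harvest. That size guidance is qualitative, so we will record attachment and peeling losses. Pieces that slide apart after vertical cutting will be scored as failures.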